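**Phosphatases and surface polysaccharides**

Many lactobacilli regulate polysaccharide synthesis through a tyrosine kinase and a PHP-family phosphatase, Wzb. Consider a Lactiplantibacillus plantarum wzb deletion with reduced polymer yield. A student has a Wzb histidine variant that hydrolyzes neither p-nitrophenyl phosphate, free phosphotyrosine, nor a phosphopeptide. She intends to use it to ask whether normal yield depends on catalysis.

Rescue suggests a noncatalytic role only when the variant is inactive on its native substrate. Even three negative artificial assays cannot establish this, because a metal-site mutant may still dephosphorylate the kinase. The frequency of such behavior is unknown.

Prepare an alanine substitution of the motif III catalytic arginine as well. Expose phosphorylated kinase to each variant for two hours, with wild type as a positive control, and immunoblot. Complement using a folded variant that leaves the phosphotyrosine-to-kinase ratio equal to that of an enzyme-free sample.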